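When an incidental trait feeds a score, groups rich in that trait can seem special for the wrong reason.

Disease genes often stand out from random genes in interaction networks. However, they cluster in biological functions with distinctive wiring of their own, and comparison with functionally similar genes usually narrows the gap.

Likewise, one air-exposed lung cell line may seem slower than another at transporting nanoparticles. It may just carry deeper surface liquid, which possibly lengthens the journey, though that explanation remains unproven.

**Exercise**

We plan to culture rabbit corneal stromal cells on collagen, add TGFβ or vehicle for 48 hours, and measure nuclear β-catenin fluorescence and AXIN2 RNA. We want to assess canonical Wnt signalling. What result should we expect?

**Solution**

Nuclear fluorescence is the score, and total β-catenin is the incidental trait, like gene function or liquid depth. If the total grows, nuclei should brighten even without an AXIN2 increase, falsely suggesting activation.

In fibroblasts, TGFβ can swell every β-catenin pool, nuclear and "active" alike, without turning on Wnt transcription. Evidence across labs is mixed, so for corneal cells this is a prediction to test. Paired vehicle controls are still needed, but they needn't match in total β-catenin, since each cell contains a reference. Subtract secondary-only backgrounds and divide its nuclear mean by its cytoplasmic mean. Include APC knockdown, which should raise the ratio. If TGFβ brightens both compartments but leaves the ratio level or lower, with no AXIN2 induction, report accumulation without evidence of activation.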